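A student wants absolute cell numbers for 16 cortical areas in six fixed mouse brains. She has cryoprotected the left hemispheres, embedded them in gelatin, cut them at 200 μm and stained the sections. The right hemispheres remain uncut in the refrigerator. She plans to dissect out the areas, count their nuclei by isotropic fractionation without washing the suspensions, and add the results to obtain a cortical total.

**Question 1. If she collects every visible piece and her aliquots agree, can she trust the sum?**

No. After this kind of processing, the sum can fall about 25-30% below the count from intact tissue. Agreement between aliquots shows only that she sampled consistently from whatever reached the homogenizer. Nuclei cut by the blade account for just a few percent. Small losses during cutting, trimming and transfer probably accumulate, although their separate shares are unknown.

**Question 2. How should she obtain absolute numbers?**

She should dissect each right cortex whole and count it. On the left, she should use the same outer boundaries and treatment of white matter, because a mismatch would be mistaken for loss. She then pools the pieces by area, homogenizes each pool in a known volume, such as 500 μl containing DAPI, and samples directly from the homogenizer.

For each mouse, she calculates F = intact total / sum of area counts. She multiplies every area by that mouse's F before averaging across mice, and reports the raw counts and factors too.

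If the right hemispheres were unavailable, she could multiply by about 1.4 and label the results as estimates using a borrowed factor. That value rests on little evidence, so she should allow at least 1.25-1.6 and check it on paired hemispheres when possible.

**Question 3. How can she check the result, and what are its limits?**

She should confirm that F is similar across mice and compare the intact totals with independent counts of identically defined cortex. Corrected sums equal intact totals by construction, so their agreement proves nothing. The correction assumes symmetric hemispheres and equal proportional loss across areas and cell types. It leaves regional percentages unchanged and cannot repair selective loss. Other thicknesses, larger brains or coarser dissections need a new factor, and it does not apply to stereology or tissue homogenized whole.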